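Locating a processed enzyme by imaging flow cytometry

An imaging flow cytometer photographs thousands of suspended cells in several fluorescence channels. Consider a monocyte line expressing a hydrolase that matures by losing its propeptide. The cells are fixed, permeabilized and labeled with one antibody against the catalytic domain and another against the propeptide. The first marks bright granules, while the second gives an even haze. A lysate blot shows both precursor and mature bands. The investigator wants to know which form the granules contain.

Scoring propeptide-negative granules as mature enzyme assumes that the antibody can reach the propeptide wherever it occurs. Denaturation exposes epitopes on a blot, but in a fixed cell, folding or a binding partner may conceal them in one compartment. Granules full of precursor would then be scored as mature, however many cells were collected. The deciding test is whether such granules also appear in cells without mature enzyme.

1. Use a reducing blot to find cells with precursor but no detectable mature band. Parental or mock-transfected cells are candidates. Inhibitor treatment is no guarantee, because cleavage may continue.
2. Label control and experimental cells with both antibodies, keeping preparation and acquisition identical.
3. For each channel, measure granularity in each cell's cytoplasm, excluding the nucleus, as the coefficient of variation: 100 × standard deviation / mean pixel intensity.
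4. Calculate each stain's Pearson correlation with a granule marker in three dimensions. Cytometer images are flat, so collect confocal stacks from the same samples. Sum these stacks to check the granularity values too.
5. Using means from at least three independent cultures, compare the gap between antibodies across the lines. A gap that appears only with cleavage supports mature enzyme in the granules. A gap that remains in the control cannot identify the form.
6. Verify any assignment by blotting isolated granules or staining with an antibody specific for the cleaved end.

If the control shows the mismatch, or none is available, report enzyme without an accessible propeptide epitope, which may be mature enzyme, masked precursor or both.

The evidence for this caution comes from one cell background, and masking was inferred. Traces of mature enzyme below the blot's detection limit or off-target binding could also contribute. Test both antibodies on knockout cells, and confirm that they recognize both the native and introduced enzyme if these come from different species.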